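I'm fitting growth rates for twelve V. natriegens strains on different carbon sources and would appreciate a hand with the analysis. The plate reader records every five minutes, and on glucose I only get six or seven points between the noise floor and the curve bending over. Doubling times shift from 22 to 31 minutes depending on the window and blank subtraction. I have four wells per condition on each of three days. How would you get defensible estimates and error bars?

I'd fit an exponential plus a constant baseline to each well's raw OD, including the early readings and constraining the baseline near your medium blanks. This avoids taking logs near the noise floor, where small blank errors distort slopes. Use one upper cutoff rule throughout, perhaps a quarter of maximum OD, and check residuals for lag or bending.

Average the four rates within each day, then report the mean of the three days with a 95% interval (4.30 times the standard error), converting to doubling times last. Compare strains with day as a block, and show separately how shifting the cutoff and baseline affects the ranking.

If glucose remains unstable, rerun with two-minute readings and serial twofold dilutions of an exponential preculture. The spacing between curves at a fixed OD gives the doubling time.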